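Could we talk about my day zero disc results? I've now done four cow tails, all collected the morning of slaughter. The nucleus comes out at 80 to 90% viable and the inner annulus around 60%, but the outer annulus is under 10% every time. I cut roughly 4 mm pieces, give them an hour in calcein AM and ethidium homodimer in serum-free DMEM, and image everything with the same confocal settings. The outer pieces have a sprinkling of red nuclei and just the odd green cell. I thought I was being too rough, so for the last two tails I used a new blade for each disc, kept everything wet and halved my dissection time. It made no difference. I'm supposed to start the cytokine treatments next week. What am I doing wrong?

Your dissection is probably fine, and I suspect most of those cells are alive but unstained. Calcein AM penetrates dense outer annulus poorly, even in small pieces, while ethidium still gets in. If 90% were dead you'd expect crowds of red nuclei.

On the next tail, loosen the matrix with 1 mg/mL Collagenase P in serum-free DMEM for an hour at 37°C, then stain as usual. Longer staining alone is unlikely to fix it. Run fresh pieces of every region with and without digestion, since a dead control can't reveal this failure, and add Hoechst at 10 µg/mL to show missed cells as blue only. Digested pieces should read above roughly 85%. Do the same with outer pieces killed in 70% ethanol for 30 minutes, to check digestion isn't removing dead cells.

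If pieces look empty, dye or light isn't getting through, so try 0.5 to 1 mm slices with rocking. Set laser power and gain for each region using both controls, and image roughly 30 to 100 µm deep, since the cut face itself is damaged. The cells are thin spindles, easiest to see along the fibres.

If green is still scarce, incubate an undigested piece in 0.5 mg/mL MTT for three hours, then cryosection and counterstain with DAPI. Living cells contain dark formazan. Should that also show death, look at tail storage and any ethanol or iodine reaching the disc.

Keep next week's start, provided one method shows healthy tissue in all three regions first.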